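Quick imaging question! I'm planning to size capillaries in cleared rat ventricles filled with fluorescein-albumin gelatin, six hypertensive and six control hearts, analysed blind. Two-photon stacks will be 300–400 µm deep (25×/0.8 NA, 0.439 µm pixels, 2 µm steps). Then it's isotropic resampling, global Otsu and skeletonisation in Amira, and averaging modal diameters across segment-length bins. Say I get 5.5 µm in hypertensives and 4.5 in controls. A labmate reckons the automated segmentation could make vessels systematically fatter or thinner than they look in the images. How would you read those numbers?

Your labmate's mechanism is real, since Otsu picks an intensity cutoff that needn't coincide with the lumen edge. A shared offset would leave your 1 µm gap intact, though. To create that gap, segmentation would have to place each wall about 0.5 µm, or a full pixel, further out in the hypertensive hearts than in the controls.

Could the error differ that much between groups? Hypertrophied tissue may have fewer capillaries per volume and more background, which could shift the threshold. However, your lateral resolution should be roughly 0.6 to 0.8 µm, so a bright, filled lumen has steep edges. Even moving the cutoff from 50% to 30% of peak intensity would add only roughly 0.3 µm to the diameter. Axial blur is worse, at a few micrometres, but it affects both groups, and a radius measured to the nearest boundary mostly follows the sharper lateral edges, provided you resample near your original pixel size.

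The other plausible difference is that fibrotic tissue clears less well and dims faster with depth. Under a global threshold, that would mainly thin or fragment the deep hypertensive vessels, working against your result. Losing the finest vessels altogether could push the estimate up, but shifting the mode by a micrometre would take substantial dropout, which is unlikely with a bright fill over 300 to 400 µm of cleared tissue and would be visible in the stacks.

I'd read the numbers as showing that the hypertensive capillaries really are wider in your preparations, by about 1 µm or 20%, assuming the same filling and clearing protocol. The absolute values are less certain than the difference, and they describe filled, cleared lumens, which needn't match diameters in life. Measuring a few dozen half-maximum widths per group in raw shallow and deep planes would put a number on the offset for your labmate, but I'd expect the difference to stand.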